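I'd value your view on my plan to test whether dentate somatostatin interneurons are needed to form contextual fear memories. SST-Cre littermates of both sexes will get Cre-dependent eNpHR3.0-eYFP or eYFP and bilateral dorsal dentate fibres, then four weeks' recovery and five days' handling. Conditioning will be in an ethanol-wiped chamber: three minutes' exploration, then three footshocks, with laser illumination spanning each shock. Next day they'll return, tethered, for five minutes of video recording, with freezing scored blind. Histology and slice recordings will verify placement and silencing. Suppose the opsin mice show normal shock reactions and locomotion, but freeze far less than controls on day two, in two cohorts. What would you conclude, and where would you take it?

Reduced freezing could reflect weaker shock perception or hyperactivity, but normal shock reactions and locomotion argue against both. Surgery, tethering, visible light and tissue heating are shared with the eYFP controls, while histology and slice recordings address placement and efficacy. The result would therefore very probably be a real effect of activating the opsin.

What it says about memory formation is less clear. Silencing somatostatin interneurons disinhibits the dentate gyrus and may change which granule cells fire. Controls receive their shocks while the normal representation of the chamber is active, and meet that representation again at test. Opsin mice receive every shock during an altered pattern that never returns on day two. They could form a strong fear memory attached to that pattern, or treat its abrupt onset as a cue that overshadows the chamber. Omitting the laser at test thus removes only light for controls, but may remove the best predictor of shock for opsin mice.

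The three minutes of unilluminated exploration should allow a normal representation of the chamber to form, but do not ensure that the shock becomes attached to it. A second cohort would reproduce the same ambiguity. Rebound firing at light offset is also possible, although it would be a secondary question about mechanism until the memory is shown to be missing.

The supported conclusion is that perturbing these cells during shock reduces later freezing without illumination, with a substantial risk that learning occurred but was not retrieved, although results on such hidden memories differ between labs. The one addition should be to test both virus groups with and without the training light pattern, in counterbalanced order. If illumination restores freezing selectively in opsin mice, a memory probably formed and depends on the altered state for its expression. If freezing stays low in both conditions, a role in formation becomes considerably more convincing.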